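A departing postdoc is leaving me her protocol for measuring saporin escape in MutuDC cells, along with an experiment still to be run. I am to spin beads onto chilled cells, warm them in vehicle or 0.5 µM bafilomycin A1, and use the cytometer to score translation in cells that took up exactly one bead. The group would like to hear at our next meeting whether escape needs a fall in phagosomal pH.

Normally I would see escape survive bafilomycin and declare pH irrelevant, but that takes complete neutralisation for granted. In these cells, the dose reduces acidification without quite ending it, and saporin still reaches the cytosol. Ammonium chloride does abolish the measured escape. Whether it removes a mild acid trigger or obstructs the assay some other way remains unsettled.

So I will add an ammonium chloride arm and, because labs report different outcomes, measure acidification myself. I can label 3 µm beads with 0.2 mM pHrodo, coat them with 1 mg/mL ovalbumin and follow their brightness from warming onward. I need ionophore-clamped standards that distinguish neutral from about pH 6.5. I will begin with the minimum ammonium chloride that suppresses brightening and confirm that release and detection still function.

Partial inhibition is easily overlooked, so I will also titrate bead saporin from 1 to 0 mg/mL, holding total protein at 1 mg/mL with BSA.

Given escape at confirmed neutrality, I will present acidification as dispensable within that sensitivity. Given escape with lingering mild acidity, I will claim only that it does not take strong acidification.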